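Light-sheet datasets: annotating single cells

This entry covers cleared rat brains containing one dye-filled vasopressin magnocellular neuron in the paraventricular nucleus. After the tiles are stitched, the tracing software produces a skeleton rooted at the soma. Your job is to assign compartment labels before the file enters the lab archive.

1. Allow multiple axons in the software, because these cells can have several axon-like processes.
2. Trace everything leaving the soma and proximal dendrites completely before labeling. Beads alone mislead, so require a pituitary-bound course, long untapered run, extensive fine beaded branching or vesicular glutamate transporter 2.
3. Search along and beyond myelinated tracts, because lost signal can resume. Mark joins as inferred.
4. Count independent axons, collaterals and ambiguous beaded twigs separately, because pooling exaggerates origins.
5. Confirm origins in the raw planes, because evidence for this anatomy is sparse.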